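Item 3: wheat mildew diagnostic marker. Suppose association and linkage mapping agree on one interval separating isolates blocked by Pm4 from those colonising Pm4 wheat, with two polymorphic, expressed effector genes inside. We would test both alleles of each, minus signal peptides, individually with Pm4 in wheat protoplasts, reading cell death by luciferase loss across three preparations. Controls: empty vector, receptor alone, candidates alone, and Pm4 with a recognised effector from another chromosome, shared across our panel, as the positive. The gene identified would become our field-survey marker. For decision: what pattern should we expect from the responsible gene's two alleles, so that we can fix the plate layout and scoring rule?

Testing candidates individually with a receptor works when the mapped gene encodes the effector that the receptor recognises. The allele from blocked isolates then kills protoplasts, and the allele from colonising isolates does not. That expectation assumes that isolates colonise because they lack anything Pm4 can detect. Yet your positive control is a recognised effector, encoded on another chromosome and shared across the panel. The colonising isolates therefore carry something Pm4 detects and grow anyway.

They might silence that effector or carry an altered copy, but variation at its own locus should map to its own chromosome, and both mapping approaches point elsewhere. A second recognised effector in your interval would also leave their escape from the first unexplained. The interval could control the shared effector's expression from a distance, although secreted proteins are unlikely candidates for that job. The simplest reading is that one of your two genes suppresses recognition, with the active allele in the colonising isolates.

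If so, the proposed layout could return four negatives even with the right gene on the plate. A suppressor has nothing to suppress unless the receptor and its trigger are both present, and none of your wells combines all three. The controls would behave perfectly while you discarded the responsible gene.

Build the plate around Pm4 plus the shared effector plus each of the four candidate alleles, compared with Pm4 plus the shared effector plus filler vector at equal total DNA. Keep your existing controls and pairwise wells, which would reveal direct recognition if this reading is wrong. Expect the responsible gene's colonising allele to restore luciferase, while its allele from blocked isolates leaves the signal low or rescues it much less. The other gene's alleles should not differ in that way. Score a hit as allele-specific rescue across all three preparations, normalised to the matching candidate-alone wells. If one gene shows that pattern, base the survey marker on its suppressing allele and read it as predicting virulence on Pm4 wheat.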